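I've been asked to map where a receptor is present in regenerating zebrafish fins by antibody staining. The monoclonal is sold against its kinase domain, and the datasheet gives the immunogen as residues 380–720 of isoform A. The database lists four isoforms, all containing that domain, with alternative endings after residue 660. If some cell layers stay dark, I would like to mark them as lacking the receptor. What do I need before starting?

My immunogen runs sixty residues into the variable tail. A similarly placed immunogen gave a fly Mmp1 monoclonal that misses one isoform yet detects another besides its source, so dark layers could mislead me here.

I'll group identical proteins first, then align each with all of 380–720. Complete matches should be recognized, while partial matches remain uncertain. Because I want to claim absence, I'll express those separately with tags and co-stain for tag and receptor. If any shows only the tag, I'll make the map with an antibody raised entirely against shared sequence.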